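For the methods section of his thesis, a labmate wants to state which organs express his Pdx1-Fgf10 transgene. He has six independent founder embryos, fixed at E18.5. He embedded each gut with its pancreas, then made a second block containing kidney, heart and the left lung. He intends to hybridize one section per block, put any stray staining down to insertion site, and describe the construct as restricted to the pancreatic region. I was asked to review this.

The most important change is to embed the four right lung lobes too. With this construct, lung is an expected expression site, visibly malformed in something like half of founders. The abnormality can occupy a single lobe, so a clean left lung settles very little.

Record each lobe's size and branch spacing, and hybridize sections from several depths, because the producing cells may form tiny clusters. Confirm with transgene-specific RT-PCR where material allows. Take negative sections from nontransgenic siblings, since even a healthy-looking transgenic lobe may have met secreted FGF10 earlier.

He should also drop the rule about stray staining. Independent founders have different insertions, so repeated lung signal points to the construct itself. The familiar Pdx1 map omits weak, brief activity in early lung, and FGF10 seems to hold those cells in a progenitor state with the promoter still on. That account is an inference, and repressor elements absent from the fragment might contribute. Finding PDX1 retained with FGF10 in his E18.5 lobes would support it.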